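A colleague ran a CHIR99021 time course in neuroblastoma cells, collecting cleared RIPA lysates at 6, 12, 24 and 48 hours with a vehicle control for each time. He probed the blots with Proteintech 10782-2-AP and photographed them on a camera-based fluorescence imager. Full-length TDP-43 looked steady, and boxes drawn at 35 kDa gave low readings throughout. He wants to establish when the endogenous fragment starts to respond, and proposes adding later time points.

Repeat the existing time points with Abcam ab57105 before collecting more. Low readings in the vehicle lanes suggest that the boxes contain mostly background. The polyclonal's immunogen overlaps the fragment, yet it may reveal only full-length protein at basal levels. The fragment could have more than halved by 24 hours without changing this curve, and longer camera exposures would also collect more background.

The case for switching is not settled, as experience differs among laboratories. He should test both antibodies on duplicate vehicle lanes and require a band that would stay quantifiable well below half strength.

For the repeat, he should use a 4–12% gel, wet transfer to PVDF, ab57105 at 1:1,000 overnight at 4°C, and a near-infrared anti-mouse secondary. Short and long exposures will let him measure each band unsaturated, provided the 43 kDa signal stays out of the lower box. After subtracting local background, he should plot fragment/loading control, fragment/full-length and full-length/loading control relative to time-matched vehicle. The curves will describe soluble protein without revealing why its amount changes.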